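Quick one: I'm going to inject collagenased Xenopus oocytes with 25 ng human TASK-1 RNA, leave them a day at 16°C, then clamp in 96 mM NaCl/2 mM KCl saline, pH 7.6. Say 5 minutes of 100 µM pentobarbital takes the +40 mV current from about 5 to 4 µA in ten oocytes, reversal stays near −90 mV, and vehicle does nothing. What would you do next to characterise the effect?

Your clamp records all membrane current, so I'd first ask whether the oocyte's own channels or injection leak could supply the 1 µA you lose. Healthy oocytes without TASK-1 typically pass roughly a few hundred nanoamps at +40 mV, too little even if completely blocked. Leak reverses near zero and chloride current near −25 mV, whereas your −90 mV is close to the potassium equilibrium potential. A large, potassium-selective current like this should be overwhelmingly TASK-1, and a few water-injected oocytes will document the background.

Rundown or pH drift could also lower the current, since TASK-1 is very pH-sensitive around 7.6. The flat vehicle response argues against rundown, and buffered saline should handle 100 µM drug, though check its pH if your sodium pentobarbital stock is alkaline.

I'd read this as about 20% inhibition of TASK-1 and move on to a concentration-response curve, roughly 10 µM to 2 mM at matched pH, with washouts to establish reversibility. Fit the IC50, Hill slope and maximal inhibition; simple, complete one-site block would predict an IC50 of roughly 400 µM. Then measure onset and recovery, and compare fractional inhibition across voltages near the IC50, using high external potassium to resolve inward currents.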